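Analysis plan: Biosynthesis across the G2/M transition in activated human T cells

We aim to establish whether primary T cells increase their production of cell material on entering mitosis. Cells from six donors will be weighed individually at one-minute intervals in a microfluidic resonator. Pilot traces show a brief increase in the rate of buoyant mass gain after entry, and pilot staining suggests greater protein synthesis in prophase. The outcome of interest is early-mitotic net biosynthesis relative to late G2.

The primary estimate will come from cells whose mitotic swelling is inhibited, provided their translation is unaffected. Untreated slopes can include solutes gained during swelling, and a simultaneous rise in protein synthesis does not exclude this.

Each donor's cells will receive vehicle or EIPA, initially 10 µM, continuously from one to four hours before mitosis. Because supporting evidence is narrow, we will verify suppressed swelling by density and preserved G2 growth. Entry will be timed independently of swelling.

We will calculate R = (slope/mean mass over the first 15 mitotic minutes) / (slope/mean mass over the last 30 G2 minutes). Mean vehicle R minus mean EIPA R will estimate the swelling-associated contribution.

Translation will be measured in unarrested cultures from both arms using ten-minute O-propargyl-puromycin pulses, with prophase normalised to G2 within each sample.

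An excess that vanishes with translation unchanged will be reported as swelling-associated, with translation given separately. An excess that persists will support increased biosynthesis. If EIPA lowers translation, we will report that the contributions cannot be distinguished.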